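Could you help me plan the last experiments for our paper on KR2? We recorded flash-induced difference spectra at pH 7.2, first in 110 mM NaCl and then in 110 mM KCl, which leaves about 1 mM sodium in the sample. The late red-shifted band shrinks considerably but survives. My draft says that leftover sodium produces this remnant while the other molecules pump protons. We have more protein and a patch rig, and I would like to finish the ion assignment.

Your draft needs a third candidate, potassium. KR2 pumps it weakly at around 100 mM, whereas 1 mM sodium alone gives barely any O signal at neutral pH. Potassium is therefore the likeliest source of your remnant, even if published rate constants make sodium seem sufficient.

1. Start with the decisive comparison. Prepare 110 mM NaCl, 1 mM NaCl plus 110 mM KCl, and 1 mM NaCl plus 110 mM N-methyl-D-glucamine (NMG) chloride, matching pH and ionic strength. NMG is not transported, so it shows what the leftover sodium does alone.

2. Subtract the O amplitude in NMG from that in KCl, and assign the excess to potassium. Check that it grows as potassium replaces NMG at fixed sodium.

3. Confirm transport by whole-cell voltage clamp. Vary the pipette solution, since an outward pump draws from inside. If currents are tiny, add trafficking signals at both termini.

4. Fit the light-off decay with two exponentials, and combine their amplitudes and time constants as τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Below saturation, extra substrate should increase stationary current and shorten τ.

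5. Test your proton claim by varying pipette pH from 6 to 9 at low sodium, alongside a known proton pump. Expect KR2's stationary current to stay flat. If external acid reduces current without slowing it, consider inactivation.

6. Record flash-induced currents at the sodium and pH used for your spectra, weighting each decay component by its charge, Aτ. Alkaline pH can restore O with little change in current kinetics, so losing O does not establish proton pumping.

Findings differ between laboratories, and a general salt effect remains possible, so let your own matched buffers decide the wording. State also that residual sodium may matter at alkaline pH, and that these tests cannot exclude proton transport with very high affinity.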